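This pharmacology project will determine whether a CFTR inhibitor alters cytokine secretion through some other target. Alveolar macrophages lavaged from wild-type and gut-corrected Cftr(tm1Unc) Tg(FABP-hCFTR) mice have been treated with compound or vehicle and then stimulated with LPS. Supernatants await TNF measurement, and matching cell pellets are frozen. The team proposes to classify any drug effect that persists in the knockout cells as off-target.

That classification requires cells without the drug's target, and these cannot be assumed to qualify. The human transgene intended for the gut is expressed in this strain's marrow-derived macrophages and has also been reported in alveolar macrophages. A persisting effect could therefore still run through CFTR. Channel activity from the transgene has not been established in these cells, so the stored supernatants cannot settle the matter either way.

1. The deciding experiment will use fresh lavage from Cftr-null mice bred without FABP-hCFTR and from wild-type littermates.

2. Both stored and new cells will undergo RT-qPCR after DNase treatment, with one assay for the disrupted mouse region and one for human CFTR. Controls will comprise wild-type macrophages, human T84 cells, and reactions lacking reverse transcriptase.

3. Protein will be assessed with an antibody reactive to mouse and human CFTR, pooling lavages if necessary.

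4. We will calculate each donor's log ratio of TNF with compound to TNF with vehicle. Only an effect retained in cells lacking both forms of CFTR will be called off-target.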